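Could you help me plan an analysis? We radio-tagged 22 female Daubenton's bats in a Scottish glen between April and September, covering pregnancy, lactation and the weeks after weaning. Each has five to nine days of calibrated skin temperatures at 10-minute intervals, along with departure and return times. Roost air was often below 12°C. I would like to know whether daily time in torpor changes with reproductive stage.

Your comparison depends on finding a warm reference for every female. In such cool roosts, skin can read low for days and even at emergence. Both the mode and the pre-emergence reading can therefore hide torpor, especially in early spring and after weaning.

1. Pool each female's valid readings and set her cutoff at the 80th percentile minus 3°C.
2. Draw both values on her trace. The percentile must sit within warm spells, so more than about a fifth of her record must be warm. A cutoff in the 20s, or a long cold stretch scored as normal, signals failure.
3. Total runs of two or more readings below the cutoff between final return and emergence, or midnight to midnight if she stayed in. Drop days missing over an hour.
4. Keep females whose cutoffs fail, labelling their totals as lower bounds.

The constants are unvalidated, so compare stages again with a higher percentile, with different margins and without those females. See whether daily minimum temperatures tell the same story.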